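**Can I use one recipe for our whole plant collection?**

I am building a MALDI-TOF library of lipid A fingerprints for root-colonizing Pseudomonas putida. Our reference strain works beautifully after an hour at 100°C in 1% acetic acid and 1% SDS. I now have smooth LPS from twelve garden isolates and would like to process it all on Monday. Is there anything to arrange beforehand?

**Best answer:** Hold back most of that LPS and allow two extra days. Even within a species, an isolate can need around four times the acid, detergent and heating to release its lipid A. Evidence on this is sparse, and your fingerprints won't warn you, because whatever stays attached is nearly invisible.

Try your recipe on a little of each isolate beside the reference. Load matched amounts from before and after hydrolysis on SDS-PAGE, add a 1:10 dilution of the starting material, and silver-stain. You want the O-antigen ladder gone, or weaker than the diluted lane, which means about 90% release or more.

For stubborn isolates, run a four-hour time course at 100°C in 2% acid and 2% SDS, checking hourly aliquots. Go to 4% of each only if that fails. Give each isolate its gentlest successful treatment and record it.

Before depositing a fingerprint obtained under stronger conditions, reproduce it from separately purified LPS using 1 M acetic acid (100°C, 1.5 to 4 hours). Treat your reference both gently and harshly too, so you can recognize acid damage.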